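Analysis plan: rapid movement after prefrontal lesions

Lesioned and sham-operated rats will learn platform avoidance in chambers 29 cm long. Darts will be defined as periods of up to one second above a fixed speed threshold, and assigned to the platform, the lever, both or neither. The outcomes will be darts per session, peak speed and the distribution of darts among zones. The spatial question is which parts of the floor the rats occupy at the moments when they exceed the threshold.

All outcomes will be calculated from the track between dart onset and offset.

The choice of window becomes a concern when brief darts are used to infer where rats come from or go. In this task, extending darts by 1 s on each side can render large group differences in zone labels undetectable and produce others, so questions about routes call for reporting both original and extended labels. Our spatial question concerns position during fast movement itself. The frames above threshold are exactly the frames of interest, and extension would credit darts with places where a rat may have been walking or sitting. Counts and peak speeds likewise require no knowledge of origin or destination.

For each rat, we will count darts, take the maximum speed within each, and calculate the proportion in each zone category. We will compare lesioned and sham groups with the animal as the unit of analysis, and report the zone results as the locations of fast movement, using unextended darts throughout.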